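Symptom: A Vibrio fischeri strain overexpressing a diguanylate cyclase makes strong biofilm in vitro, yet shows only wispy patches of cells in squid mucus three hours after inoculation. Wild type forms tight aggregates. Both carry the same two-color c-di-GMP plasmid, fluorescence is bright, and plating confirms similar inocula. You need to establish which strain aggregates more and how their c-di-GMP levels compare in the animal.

Possible cause: The sensor can interfere with aggregation in the strain that activates it most, even when it works in vitro. Switching channels or adjusting thresholds will not restore aggregates that never formed. Support for this effect is qualitative and its mechanism is unconfirmed, so diagnose it directly.

Test: Repeat the inoculation, adding separate, larger groups of squid that receive each strain with constitutive GFP and no sensor. Hold dose and imaging time constant. Score how big, how many and how dense the aggregates are under each label, examining the overexpresser first. Normal wild-type aggregates do not clear the plasmid. If the labels conflict, try constitutive mCherry. Agreement between mCherry and GFP implicates the sensor.

Remedy: Base the aggregation ranking solely on GFP animals, counting those without aggregates. Calculate the background-subtracted ratio of responsive to constitutive signal only for strains whose morphology the sensor leaves intact. For an affected strain, set aside both its sensor-derived sizes and its ratios, and explain that its level in squid could not be reliably measured. Culture and inoculation-seawater readings may be presented as indirect evidence.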